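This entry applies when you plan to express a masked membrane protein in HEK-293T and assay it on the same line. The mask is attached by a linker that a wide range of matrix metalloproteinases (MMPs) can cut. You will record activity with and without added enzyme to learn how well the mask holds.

1. Compare undigested activity with unmasked and length-matched 3C protease linker controls, because the cells' own MMPs can almost completely activate your protein. Results differ between labs.
2. Keep your cells if background is acceptable. Improve the mask if the 3C control also leaks, since that indicates poor blocking.
3. If only the MMP construct leaks, titrate marimastat, which partly suppresses cleavage. Remove it before deliberate digestion.
4. If excess background persists, use an MMP-2, -11, -15, -16 and -17 knockout for both production and readout, since either stage can cut the linker.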